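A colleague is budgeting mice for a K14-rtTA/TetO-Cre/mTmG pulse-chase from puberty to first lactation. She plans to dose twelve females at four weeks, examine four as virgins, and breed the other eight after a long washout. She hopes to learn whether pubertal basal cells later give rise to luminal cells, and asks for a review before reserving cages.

Most people would start with these two cohorts and trust clean virgins to establish specificity. However, this system generates small luminal clones by lactation without doxycycline, apparently through K14 promoter activity in pregnancy.

She needs never-induced mothers of the same genotype, parity and lactation day, compared by luminal clones per epithelial area in each mouse. Equivalent rates would suggest leak, while basal origin requires a clear excess, a basal-only pulse and independent confirmation. Approve the budget once it includes several undosed females and their breeding cages.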